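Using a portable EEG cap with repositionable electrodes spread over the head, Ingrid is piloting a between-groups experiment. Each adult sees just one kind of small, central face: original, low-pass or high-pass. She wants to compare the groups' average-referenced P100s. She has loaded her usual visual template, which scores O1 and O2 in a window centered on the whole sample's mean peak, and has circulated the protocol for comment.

Ingrid should place electrodes at PO7 and PO8 and score every group there, after confirming a positive peak in each. The high-pass group's response may invert at O1, O2 and Oz while the whole-sample waveform still looks normal. Since this is not a universal finding, she should plot the groups separately at all five positions. Her window must also contain each group's peak, even if that takes it past 140 ms. Laboratories disagree on which way high-pass filtering shifts P100 timing and size, so neither direction should be assumed.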